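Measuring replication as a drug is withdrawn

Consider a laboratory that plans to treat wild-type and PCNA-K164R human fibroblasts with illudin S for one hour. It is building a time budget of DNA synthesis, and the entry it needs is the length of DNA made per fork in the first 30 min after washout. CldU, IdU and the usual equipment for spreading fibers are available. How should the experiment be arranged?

The placement of a pulse follows from the question. When the aim is to detect defective damage tolerance with illudin S, IdU should be held back for 3 h after washout. This is because, in at least one fibroblast line, K164R tracks shorten only slightly at first and significantly later, while wild-type tracks show no significant shortening at the later time.

The present laboratory has specified its interval, which is the first half hour after washout. A pulse given 3 h later would describe a different period. The ordinary immediate pulse is correct, and the procedure is as follows.

1. Seed both genotypes so that they are growing exponentially, with separate dishes for drug and vehicle.
2. Incubate with 25 µM CldU for 30 min to record synthesis before treatment.
3. Rinse, and apply 50 ng/ml illudin S or vehicle for 1 h.
4. Wash quickly with warm medium and add 250 µM IdU at once. Stagger the dishes so that each receives the same handling time.
5. After exactly 30 min, rinse with ice-cold buffer and harvest the cells.
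6. Lyse the cells on slides, spread and fix the DNA, denature it, and stain the two analogs with distinguishable antibodies.
7. Measure well-separated fibers with the sample identities hidden. The treatment hour is unlabeled, so the two colors need not meet.
8. Convert IdU lengths to kilobases with the calibration for the spreading method, compare them with the CldU and vehicle values, and repeat with independent cultures.

The prompt wash and accurate pulse length matter most, because they define the interval being measured. If the genotypes differ little, that is a valid description of this early period. The laboratory should add IdU immediately and enter the result as synthesis per fork from 0 to 30 min after washout.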